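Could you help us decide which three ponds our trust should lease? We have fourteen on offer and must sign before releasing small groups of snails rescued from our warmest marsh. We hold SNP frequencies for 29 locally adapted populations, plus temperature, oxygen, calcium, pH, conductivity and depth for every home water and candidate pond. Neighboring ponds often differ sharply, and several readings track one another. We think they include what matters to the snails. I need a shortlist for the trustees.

With only 29 populations, allele frequencies cannot cleanly separate the effects of correlated water variables. A joint model's noisy coefficients could misdirect your leases more than double-counting shared effects would.

Standardize all readings using the home waters' scaling, then fit six latent factor mixed models, one per variable. Bind their effect sizes into B, with L SNP rows and six columns. Score each pond by its geometric offset, dᵀBᵀBd/L, where d contains pond-minus-marsh differences, and shortlist the lowest three.

This approach lacks field validation, so before signing, see whether the shortlist survives dropping each population in turn.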